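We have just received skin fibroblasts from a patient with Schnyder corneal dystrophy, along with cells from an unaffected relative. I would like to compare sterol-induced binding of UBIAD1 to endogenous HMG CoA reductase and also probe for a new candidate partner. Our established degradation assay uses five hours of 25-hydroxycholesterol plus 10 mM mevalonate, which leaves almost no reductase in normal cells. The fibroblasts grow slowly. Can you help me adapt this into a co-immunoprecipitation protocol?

The key change is to stop at 45 minutes and leave the proteasome active. Adding MG-132 would preserve reductase and can increase the Insig-1 bound to it, but it can also lower bound UBIAD1. You could lose the difference you care about on a blot that looks technically excellent, even with every dish dosed alike.

1. Incubate both lines for 16 hours in medium containing 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate.
2. In that same medium, give vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C. Drop your 10 mM mevalonate and add no geranylgeraniol, because plentiful isoprenoids send normal UBIAD1 to the Golgi.
3. Prepare cold lysates in 1% digitonin with protease inhibitors and precipitate reductase. Run the IgG control on sterol-treated material.
4. Probe for reductase, Insig-1, UBIAD1 and your candidate. In the relative's cells, verify that sterol raises both known partners, since Insig-1 alone is an insufficient check.
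5. Express binding as the partner's signal after background subtraction, divided by the reductase signal in that precipitate.

A modest drop in reductase is tolerable because UBIAD1 remains associated as the enzyme declines. If the band is too weak, wait until you have more cells.

With material for only two conditions per line, use vehicle and sterol without MG-132. When you have enough, add a matching pair pretreated for one hour with 10 µM MG-132, as your new candidate might be among the partners it helps. Never eliminate that candidate on inhibited samples alone. Describe such a result as undetected with the proteasome blocked, and repeat it beside uninhibited samples.

The evidence that MG-132 reduces UBIAD1 binding is limited and unquantified, and the idea that stabilized reductase makes enough isoprenoid to displace it is unproven. The extra pair will tell you whether the reduction occurs in your lines.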